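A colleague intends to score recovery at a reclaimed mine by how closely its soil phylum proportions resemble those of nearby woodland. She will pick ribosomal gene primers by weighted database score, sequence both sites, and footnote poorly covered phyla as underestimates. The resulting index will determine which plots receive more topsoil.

A phylum's read share reflects its amplification relative to its neighbors, which database coverage does not measure. In forest soil, a poorly covered phylum can even exceed its qPCR share, and I wouldn't bet on mine soil being exempt. Her footnotes could be backwards and her index skewed. She should add unweighted mismatch counts, which can predict reads better, and compare read shares with group-to-total qPCR ratios from a few of the same extracts. Surpluses beyond replicate spread matter as much as shortfalls. Hold the topsoil decision until that comparison is done.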